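Is what you collected all that was there? When adrenal tumour cells called pheochromocytoma cells are grown in domes of gel, some crawl out and form organoids on the surrounding plastic. Harvesting just the dome misses these, and may collect a dense cell cluster that merely resembles one.

Bacterial films are measured by staining them and dissolving the dye in ethanol. Treated films can hold back more dye than controls, so a real increase stays on the glass, unread. In both cases recovery depends on a trait of the target, and the collected portion misrepresents the whole.

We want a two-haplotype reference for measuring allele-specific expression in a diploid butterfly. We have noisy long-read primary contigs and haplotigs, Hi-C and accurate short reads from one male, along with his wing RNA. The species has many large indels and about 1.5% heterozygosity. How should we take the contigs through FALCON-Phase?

A haplotig's aligned span corresponds to the dome, and sequence beyond it is left behind. As with the dye, the loss is unequal, falling on the most distinctive alleles. Their RNA reads would go unmapped or map to the other copy, creating false imbalance.

FALCON-Phase discards those ends by default, sometimes tens of megabases of them. No second extraction is needed, because we can prevent the cut.

1. Purge duplicates, then record length and Merqury k-mer completeness.
2. Edit placement so that each placed haplotig starts at zero and ends at its full length. Still use the alignment to locate it.
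3. Mince and phase, then run Merqury on both phases together. Missing heterozygous k-mers should barely increase.
4. Define allelic differences by aligning unzip-style haplotigs to the phased primaries. Pseudohaplotypes copy the primary wherever a haplotig is lacking, and so show identical alleles that may not exist.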